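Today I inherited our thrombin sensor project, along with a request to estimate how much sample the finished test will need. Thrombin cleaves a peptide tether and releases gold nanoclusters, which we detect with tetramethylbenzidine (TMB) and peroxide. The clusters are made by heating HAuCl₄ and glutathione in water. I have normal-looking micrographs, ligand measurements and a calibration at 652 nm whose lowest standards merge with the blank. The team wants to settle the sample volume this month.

The volume depends on how much color each released cluster produces, so I need to settle the catalyst first. With no base added, ours grew near pH 2. Growth at pH 10 should give roughly 30 times the activity at similar size and ligand content, which means our characterization offers no reassurance. Using the current calibration would build a weak catalyst into the design.

I will mix 2 mM HAuCl₄ with 3 mM glutathione, add seven equivalents of NaOH per gold, and confirm about pH 10 before heating at 70 °C for 24 hours. Then I will add our cysteine-terminated peptide at about 0.5 mM, heat for another 12 hours, and purify.

The evidence is thin, so I want an unadjusted control. I will compare blank-subtracted initial slopes at equal gold, using TMB and 1 M peroxide at about pH 3, since the readout still needs acid.

I cannot simply divide the volume by 30, because a finished sensor may gain only severalfold in signal. My estimate will come from a fresh thrombin calibration with the new clusters.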